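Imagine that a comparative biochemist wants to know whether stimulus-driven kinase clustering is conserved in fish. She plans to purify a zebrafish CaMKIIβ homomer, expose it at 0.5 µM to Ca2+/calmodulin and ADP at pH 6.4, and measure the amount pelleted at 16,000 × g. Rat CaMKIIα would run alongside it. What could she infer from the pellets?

The cluster signal equals the amount formed multiplied by the fraction the spin recovers. A tiny signal can therefore mean few clusters or poor recovery, and rat α vouches only for its own recovery. With pure rodent β at 0.5 µM, induced pelleting is nearly absent at 16,000 × g but evident at 100,000 × g. The fish protein may differ, yet the harder spin is the sensible starting point. She should centrifuge pre-cleared, induced kinase at 100,000 × g for 30 min at 4 °C, check it against identically spun non-induced controls, and judge conservation from that comparison.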